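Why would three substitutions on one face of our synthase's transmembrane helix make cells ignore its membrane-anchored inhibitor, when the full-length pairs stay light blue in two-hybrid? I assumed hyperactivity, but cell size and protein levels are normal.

My best bet is that the mutants no longer recruit the inhibitor. Three substitutions on one face suggest a helix-to-helix contact, and a weak full-length signal can look unchanged even when recruitment is lost, perhaps through overexpression or additional contacts.

The next possibility is that the inhibitor still binds, but the helix no longer passes on the inhibitory change. Hyperactivity comes third. Normal size argues against it, although mild activation can leave size unchanged, and normal protein levels say little about activity.

If the inhibitor acts at a visible site such as the septum, first image it fluorescently tagged, alongside an independent site marker, with each substitution at the native locus. Compare the fraction of marked sites containing inhibitor with wild type. Diffuse inhibitor with intact sites means failed recruitment, provided a blot shows the fusion is intact and similarly abundant.

Then repeat the two-hybrid with the smallest stable piece of the inhibitor that localizes by itself, if there is one. Try its transmembrane segment, even if it no longer inhibits, keeping the tags cytoplasmic and full-length inhibitor alongside. A wild-type signal that the substitutions reduce supports a lost contact. Confirm by co-IP from your organism in about 1% DDM, with an untagged control, which is also the fallback if fragments give nothing.

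Assuming you use the bacterial cyclase system, measure beta-galactosidase in three or four independent cultures per pair, grown at 30 °C with 0.5 mM IPTG and with about a tenth of that. Include wild type, an unrelated membrane protein as the background control, and another known synthase partner to show that each mutant fusion works. If wild type barely beats background, the assay cannot answer your question.

If recruitment and binding are retained, check whether the mutants rescue a partly defective activator or resist inhibition by an unrelated route. Either would point to hyperactivity, while resistance to this inhibitor alone favours faulty transmission. Titrating the inhibitor also helps, since extra inhibitor often overcomes weakened binding.

For the strongest evidence of direct contact, look for substitutions in the inhibitor's anchor that restore inhibition of one mutant specifically, or try cysteine crosslinking between the helices. A predicted structure of the complex will help you choose positions.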